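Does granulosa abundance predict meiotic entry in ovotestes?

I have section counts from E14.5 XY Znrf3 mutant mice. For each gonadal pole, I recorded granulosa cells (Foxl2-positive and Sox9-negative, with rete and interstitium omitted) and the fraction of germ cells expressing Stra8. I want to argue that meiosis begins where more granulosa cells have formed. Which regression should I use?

Fix the predictor first. It probably includes feminised supporting-like cells, which express Foxl2, expand in this mutant and apparently reach the poles. Your slope could partly reflect them.

Restain with Pax8 added, thresholding against negative-control background because the Foxl2-rich ones stain faintly. Fit a binomial mixed model with embryo as a random effect, entering Pax8-negative candidates and Foxl2/Pax8 cells separately, then compare it with one using your original count.

This split is unvalidated, and no known marker separates the types cleanly. Confirm their proportions by single-cell RNA sequencing before crediting granulosa cells.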